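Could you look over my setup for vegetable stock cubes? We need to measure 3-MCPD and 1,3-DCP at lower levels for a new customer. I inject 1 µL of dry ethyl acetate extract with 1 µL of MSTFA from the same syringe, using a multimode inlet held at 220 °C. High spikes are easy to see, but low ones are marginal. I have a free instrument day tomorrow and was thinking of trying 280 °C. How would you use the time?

Spend tomorrow going cooler. Extra heat probably just clears MSTFA from the liner sooner, since it boils at around 130 °C. Inject one standard four times each at 70, 100, 130 and 220 °C, and compare peak areas themselves. I expect 100 °C to win, though laboratories' experiences vary, so trust your check. Even that will likely leave over half the possible signal unrealized. Then try a 60 °C start, rising 2 °C/s to 250 °C, with two minutes splitless. You might reach about half of full response for 3-MCPD and most for 1,3-DCP.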